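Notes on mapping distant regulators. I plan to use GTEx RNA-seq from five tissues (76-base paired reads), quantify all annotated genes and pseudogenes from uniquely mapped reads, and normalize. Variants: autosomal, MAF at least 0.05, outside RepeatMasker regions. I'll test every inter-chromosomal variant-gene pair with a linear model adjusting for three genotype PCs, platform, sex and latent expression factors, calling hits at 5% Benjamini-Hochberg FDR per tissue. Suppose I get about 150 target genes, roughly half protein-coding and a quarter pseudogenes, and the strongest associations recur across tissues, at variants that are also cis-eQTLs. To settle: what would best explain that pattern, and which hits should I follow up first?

The number that stops me is a quarter of targets being pseudogenes. Most pseudogenes are barely expressed, so I should have little power to detect their regulation. What they do have is close sequence similarity to parent genes, often on other chromosomes. If a variant raises a nearby gene's expression and some of that gene's reads align to a distant copy, the copy will track the genotype without being regulated at all.

Does unique mapping protect me? Only partly. A 76-base read may distinguish two copies by a single base, so a polymorphism or sequencing error can make the wrong one its best match. Reads spanning exon junctions can also favour an intronless pseudogene. As a rough illustration, 1% leakage from a gene with 10,000 reads adds 100 reads, enough to dominate a nearly silent target. My RepeatMasker filter applies to variants and leaves those reads untouched, and neither covariates nor FDR control will remove an error that follows genotype.

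Could these be real effects mediated by a local regulator? That would also explain the cis-eQTL overlap, but such effects tend to be weak and tissue-specific, and have no reason to favour pseudogenes. Misalignment would recur wherever the source gene's cis-eQTL is active, and would affect protein-coding paralogues too.

So I would read this pattern as substantial cross-mapping, with the strongest recurrent hits the most suspect. I would flag pairs where the target shares read-length sequence, allowing about two mismatches, with any gene within 1 Mb of the variant, remove those from the full test set, and recompute the FDR. I would follow up surviving protein-coding targets first, especially those whose association holds across distinctive exons and whose variant affects a plausible local regulator. Validation needs a locus-specific assay, since another short-read dataset could reproduce the artefact.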